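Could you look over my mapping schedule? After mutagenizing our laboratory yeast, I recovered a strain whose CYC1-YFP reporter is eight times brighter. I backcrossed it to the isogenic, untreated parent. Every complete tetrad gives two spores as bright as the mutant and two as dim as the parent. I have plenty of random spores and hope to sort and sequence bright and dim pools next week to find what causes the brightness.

A hasty reading would name the most enriched variant as the cause, although nearby passenger mutations will be enriched too. Allow time for validation, but keep next week's sort.

Extra generations of unselected mating are worthwhile when many loci shape a trait and linked alleles with opposite effects hide each other. Your tetrads split 2:2 into the parental classes, which indicates one large locus. There is no concealed polygenic variation that you need to expose, so one meiosis will do.

1. Sort haploids of one mating type into bright and dim pools, correcting fluorescence for cell size.
2. Sequence both pools, both parents, and an unsorted sample.
3. Find the region where mutant allele frequency approaches one in the bright pool and zero in the dim pool.
4. Rebuild each candidate mutation in the parent, and revert it in the mutant.

Even for polygenic traits, reported benefits of additional crossing are mixed and need checking locally. Your check is simpler: confirm that the single reconstructed change reproduces the whole increase in brightness.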